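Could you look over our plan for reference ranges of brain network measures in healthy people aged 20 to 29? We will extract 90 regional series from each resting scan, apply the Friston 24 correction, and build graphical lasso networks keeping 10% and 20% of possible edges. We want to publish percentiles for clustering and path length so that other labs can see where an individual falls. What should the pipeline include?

The most important addition is to regress the global signal out of every regional series before fitting. In data like yours, sparse graphical lasso metrics track head motion despite the Friston correction, especially from about 5% to 25% density. Someone could land in an extreme percentile partly because they fidgeted. Prior regression weakens this link, whereas including the global signal as another node does nothing to it.

1. Remove linear and quadratic drift, white matter and cerebrospinal fluid signals, and your motion terms, then filter to 0.01–0.1 Hz.
2. Keep one copy as it is. In a second, regress out the mean of either the regions or the brain voxels.
3. Tune each person's penalty to reach your two densities in both copies.
4. Correlate each metric with mean framewise displacement across volunteers, with confidence intervals.

A range that depends less on movement is not necessarily closer to the true biology. Publish both sets of percentiles with their motion correlations, and lead with the regressed set wherever it weakens them.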